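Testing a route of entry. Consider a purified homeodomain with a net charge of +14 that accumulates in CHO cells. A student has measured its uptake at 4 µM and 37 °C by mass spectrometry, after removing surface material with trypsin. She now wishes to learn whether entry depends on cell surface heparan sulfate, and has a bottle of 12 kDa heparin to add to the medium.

The experiment requires a range of heparin concentrations. A single dose would suffice if bound protein never entered cells, but long chains overloaded with protein can form micrometre-sized aggregates. Uptake may then rise severalfold, giving way to inhibition as heparin reaches excess.

First estimate the capacity of a chain, n, by dividing its charge magnitude by that of the protein: 55/14 ≈ 4. Calorimetry gives a better value. Then calculate the supply:

R = protein (µM) × chain mass (kDa) / heparin (µg/mL).

Here R equals n at 12 µg/mL, and competition controls, which need R ≤ n/3, begin at 36 µg/mL. A suitable series is 0, 2, 6, 12, 36 and 100 µg/mL. Run it before fixing replicate numbers, because low doses can either enhance or inhibit, and laboratories differ.

Endocytosis of aggregates is an inferred mechanism resting on limited evidence. Accept it when an increase coincides with particles by dynamic light scattering, reverses at 4 °C relative to chilled protein alone, and disappears with a 20-residue heparin. Such an increase leaves heparan sulfate dependence open, and heparinase treatment can test it.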